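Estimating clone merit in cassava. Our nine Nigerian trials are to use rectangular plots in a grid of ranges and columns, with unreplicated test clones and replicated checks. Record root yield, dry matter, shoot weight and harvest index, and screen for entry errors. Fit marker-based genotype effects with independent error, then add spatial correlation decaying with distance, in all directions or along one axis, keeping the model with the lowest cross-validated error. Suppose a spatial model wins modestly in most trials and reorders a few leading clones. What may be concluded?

Spatial analysis of this kind grew largely from cereal trials, where each plot averages many plants and neighbours share gradually changing soil. It assumes that nearby plots have similar errors and that genotype is separable from position. Cassava fields have the same soil and drainage gradients, and markers and replicated checks help separate those from merit, provided families are not planted in clusters. However, cassava plots hold few, large plants and are often worked in strips.

Ridging, weeding or harvesting by range could therefore create abrupt steps that a smooth model misses. To overturn the result, these would have to rival the fitted spatial variance or coincide with groups of relatives. Nothing described suggests that. Correlation along one axis can absorb part of a strip effect, and with randomised clones the remainder mostly adds noise to both models. Residuals plotted by range and column would reveal substantial steps, which random range and column terms could then absorb.

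Large plants also compete across plot boundaries, making neighbours dissimilar. This could flatter vigorous clones in narrow plots, but it would affect both models and would not negate a correction for soil variation.

Finally, choosing the best of several models by the same cross-validation slightly exaggerates its advantage. An isolated narrow win means little, although recurring gains with similar structures across trials are more persuasive.

The reasonable conclusion is that most trials contain some spatially structured variation, and that modelling it modestly improves prediction and probably the estimates of clone merit. The spatial rankings should be used where they win, and the simpler model elsewhere. The reordered leaders are probably close competitors whose true order remains uncertain, so clones near the cutoff should advance together to replicated testing.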